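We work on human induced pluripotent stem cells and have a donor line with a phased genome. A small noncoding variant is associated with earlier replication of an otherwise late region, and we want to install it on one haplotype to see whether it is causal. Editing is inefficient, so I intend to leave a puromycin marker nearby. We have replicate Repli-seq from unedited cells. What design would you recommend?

A timing profile reports the effect of everything you inserted, including a marker whose transcription may move replication earlier. Simply comparing resistant clones with unedited cells could therefore make a harmless variant look causal.

In mouse ES cells, mouse PGK and CAG can advance a late domain, whereas human PGK with a short transcript rarely does. That makes human PGK your best starting point, but the evidence comes from mouse cells and must be checked in yours.

Confirm the promoter's species from its sequence, terminate the puromycin transcript promptly, and keep it from facing into a long gene. Long transcripts can make human PGK advance timing as well.

Make matched lines carrying the cassette with and without the variant on the same haplotype. For each haplotype, compute log2(early/late) per 50 kb in biological replicates. Take edited minus unedited haplotype, then subtract that difference in the starting line.

Look for readthrough in haplotype-resolved nascent RNA. If the cassette alone shifts timing, or the variant increases transcription, excise the marker and remeasure. If you can excise it from the outset, promoter choice matters little.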